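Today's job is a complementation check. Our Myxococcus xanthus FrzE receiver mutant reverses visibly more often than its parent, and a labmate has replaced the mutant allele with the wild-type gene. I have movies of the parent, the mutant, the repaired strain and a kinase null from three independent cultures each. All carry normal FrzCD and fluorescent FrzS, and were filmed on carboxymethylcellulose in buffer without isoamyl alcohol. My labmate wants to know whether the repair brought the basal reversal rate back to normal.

I expect a successful repair to lower the rate, so I should ask whether a lower rate could mislead me. It can when a missing brake is combined with strong activation, from either a high alcohol dose or a hyperactive receptor. Reversals can then collapse, probably through excess signal, and a quiet strain may be the one signaling hardest.

These cells had no alcohol and have normal FrzCD. The strong activation is absent, and the mutant is reversing briskly, as a strain without its brake should at low stimulus. The question concerns only the basal rate, so a direct comparison in this one condition will answer it.

1. I will hide the strain names and confirm that frames are about 15 seconds apart. I will keep isolated, moving cells that can be followed for at least 10 minutes.

2. I will mark each direction change and accept it only if FrzS also switches poles. Pilus-driven cells stick and slip, and those jerks could swamp a low basal rate.

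3. For each culture, I will divide verified reversals by total tracked time, including the time from cells that never reverse.

4. I will use the kinase null to see where the floor of the assay lies, remembering that the unstimulated parent may sit close to it.

5. Treating cultures as replicates, I will estimate the differences between the repaired strain and both the mutant and the parent, with confidence intervals.

6. If the repaired strain falls clearly below the mutant and close to the parent, I will report that the basal rate is restored. If it stays high, I will have the locus sequenced again and consider a second mutation elsewhere.

I do not need a dose series or an amplifier deletion for this. I will state that the result applies to unstimulated cells and start scoring.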